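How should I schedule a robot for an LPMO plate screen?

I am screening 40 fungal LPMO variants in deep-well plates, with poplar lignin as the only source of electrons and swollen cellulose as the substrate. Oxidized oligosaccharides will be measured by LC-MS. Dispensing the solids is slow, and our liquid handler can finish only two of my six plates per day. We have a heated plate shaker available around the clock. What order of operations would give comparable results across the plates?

Most people would first make one big lignin and cellulose slurry, keep it warm and mixing, and draw on it all week. That could make variants on later plates look weak. Although soluble phenolics appear to relay the electrons, a day of warm contact before enzyme addition can depress product formation without any liquid being lost. Exchanging the buffer is no cure, as washed lignin may support hardly any oxidation.

Portion the lignin dry instead. Have the robot complete one plate at a time, adding buffer, cellulose and enzyme with the same brief lag for every well. Leave any plate you cannot finish dry until the next session. Put no-enzyme, no-donor and 1 mM ascorbate wells on each plate.

Reports from different labs conflict, and the sparse evidence doesn't cover chilled or brief storage, so pilot any wait you need. Run replicate stored and fresh wells for the same time with enzyme, then calculate (stored area − its blank) / (fresh area − its blank) for the oxidized products. Allow the wait only if that value is about one or higher.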